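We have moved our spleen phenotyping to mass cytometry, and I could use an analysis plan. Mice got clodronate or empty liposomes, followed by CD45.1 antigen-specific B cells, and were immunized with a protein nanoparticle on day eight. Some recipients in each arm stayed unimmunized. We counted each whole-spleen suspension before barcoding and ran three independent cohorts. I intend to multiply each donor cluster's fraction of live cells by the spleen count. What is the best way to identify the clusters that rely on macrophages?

Your cluster totals are built by multiplying a sampled fraction by the size of the spleen's cell population, so any general loss of cells is carried into every cluster. Clodronate can remove a large part of the B cell compartment, and the deficit can outlast an eight-day rest. Whatever the instrument, losing two thirds of all B cells can make a normally primed cluster appear threefold suppressed.

Start by adding up all host and donor B lineage clusters, including the CD138-positive, CD19-dim ones. Convert that sum, and total lymphocytes, to cells per spleen and graph them by arm. Report any decline as a result in itself.

If B cells have declined, make the key change: score each donor cluster as 100 × its events ÷ all B lineage events under the same barcode. Where donor cells are a sizeable part of that sum, use only host B cells beneath the line.

Next, examine the unimmunized animals. This approach has a narrow evidence base, and not every lab sees the same thing, so you need to establish that transferred cells follow the host pool in your hands. Comparable donor frequencies in the two arms indicate that they do. Comparable donor numbers in spite of host depletion mean the ratio would overstate the treated response, and your original totals are better. When neither agrees, divide cluster totals by the average unimmunized donor number in the corresponding arm.

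Then work out each cluster's share of donor events, which an even loss would leave untouched.

Finally, model the logged normalized values with cohort as a block, and display individual mice next to B cell totals and donor shares. Call a cluster selectively affected when both its normalized abundance and its donor share go down. Keep the per-spleen totals for questions about overall output, or for use if cellularity proves unchanged.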